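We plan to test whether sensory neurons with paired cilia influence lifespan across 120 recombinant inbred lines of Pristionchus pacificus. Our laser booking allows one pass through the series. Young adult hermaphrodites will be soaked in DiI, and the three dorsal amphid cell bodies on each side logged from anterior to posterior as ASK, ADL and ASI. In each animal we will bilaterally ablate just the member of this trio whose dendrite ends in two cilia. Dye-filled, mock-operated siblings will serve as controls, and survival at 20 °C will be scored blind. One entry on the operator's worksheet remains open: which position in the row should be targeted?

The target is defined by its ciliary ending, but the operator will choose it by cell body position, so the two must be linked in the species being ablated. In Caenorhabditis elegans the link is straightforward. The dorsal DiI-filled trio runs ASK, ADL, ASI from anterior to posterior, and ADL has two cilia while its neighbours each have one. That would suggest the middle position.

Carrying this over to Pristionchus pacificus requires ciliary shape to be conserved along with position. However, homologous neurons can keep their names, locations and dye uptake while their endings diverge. Dye uptake could also diverge, in which case a similar row would contain different neurons. The logged names are thus an assumption, and the stated facts cannot supply the right ones. The answer is an anatomical finding that could not be inferred from the pattern: in P. pacificus adults the anterior filled cell, probably ADF, bears two cilia, whereas the middle and posterior cells, probably ASK and ADL, bear one each, and ASI does not fill. The ADF name is tentative, resting largely on the shape of the ending, but the ending is what this experiment selects on.

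The worksheet should specify the anterior position on each side, with the row relabelled as putative ADF, ASK and ADL. Targeting the middle cell would carry a serious risk of leaving the paired cilia intact across the whole series.

A small check beforehand is to stain a few animals of each parental strain with both DiI and DiO. In this species DiO marks only ADL within the trio, and finding it in the posterior cell anchors the count forward to the target.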